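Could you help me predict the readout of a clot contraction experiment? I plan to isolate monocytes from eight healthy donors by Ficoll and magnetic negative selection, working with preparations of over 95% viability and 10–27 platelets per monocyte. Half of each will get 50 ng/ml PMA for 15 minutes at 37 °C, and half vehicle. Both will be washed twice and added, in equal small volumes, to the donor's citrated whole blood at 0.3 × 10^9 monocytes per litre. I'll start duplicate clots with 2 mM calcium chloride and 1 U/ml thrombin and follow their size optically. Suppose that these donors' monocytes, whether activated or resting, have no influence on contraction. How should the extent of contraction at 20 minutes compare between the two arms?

The first thing to consider is the platelets travelling with your monocytes, since PMA activates them too and platelets drive contraction. At 10–27 per monocyte, you would add about 3–8 × 10^9 per litre to blood that typically contains around 250 × 10^9 per litre. That is roughly 1–3% extra, before any losses in the washes. Both arms receive them, and 1 U/ml thrombin strongly activates added and native platelets alike. The difference is therefore only the earlier stimulation of a few percent of the pool. To move the result appreciably, these platelets would have to pull many times harder than their thrombin-activated neighbours, which is implausible. They are also unlikely to amplify the response much, because the ADP and thromboxane released during pretreatment are largely removed by washing.

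PMA carryover could matter more in principle, because it could reach all the native platelets. You start at about 80 nM, and two ordinary washes followed by dilution into blood should reduce the free compound by roughly a thousandfold or more. PMA is lipophilic, so some will stay with the cells, but whatever leaks out will be distributed among plasma proteins and a vast excess of red cell membrane. It would probably take free concentrations around the nanomolar range to alter platelets already responding to this much thrombin, and you should be well below that.

Given your assumption that the monocytes themselves have no influence, I would expect essentially the same extent of contraction at 20 minutes in both arms. Donors will differ in their absolute values, but the paired PMA-minus-vehicle differences should scatter around zero. Any shift from the contaminating platelets would be, as a rough estimate, a percentage point or less, within the usual variation between duplicate clots.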